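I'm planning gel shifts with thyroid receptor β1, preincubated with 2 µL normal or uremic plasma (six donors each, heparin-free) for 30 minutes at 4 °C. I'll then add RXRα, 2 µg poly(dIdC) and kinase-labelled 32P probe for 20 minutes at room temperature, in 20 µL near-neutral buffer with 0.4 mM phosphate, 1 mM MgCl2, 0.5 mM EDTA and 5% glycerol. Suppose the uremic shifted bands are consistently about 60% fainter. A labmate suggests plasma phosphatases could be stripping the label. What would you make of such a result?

Let's imagine we report reduced binding and turn out to be wrong. Our plasma-free lanes would look fine, but they couldn't reveal damage to the probe in plasma. A 5′ label is a phosphatase substrate, and uremic patients can have raised alkaline phosphatase, so the suggestion is fair.

How much would we need? Uremic plasma must remove 60% more of the label that normal plasma leaves, within the 20 minutes the probe is present. At roughly 100 U/L, our 2 µL supplies 200 pmol/min under ideal clinical assay conditions. But we are near neutral pH and at room temperature, which probably costs a hundredfold or so. We also have about 0.5 mM phosphate, counting the plasma, competing strongly against trace probe. Even with severalfold more enzyme, we would roughly expect a few percent loss at most.

Could nucleases do it instead? We have some free magnesium, but the plasma is diluted tenfold, the incubation is short, and 2 µg of poly(dIdC) provides a large excess of decoy. That also seems unlikely. Either process would show on the same gel as lost total intact probe signal or smearing, provided we keep the free probe on it.

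So we would read the result as uremic plasma reducing formation of the TRβ1–RXRα complex on DNA, with label stripping an unlikely explanation. We should quantify bound over total signal in each lane and expect the bound fraction to fall while the total holds. That would not yet identify the responsible factor, or tell us whether it affects DNA binding, dimerisation or receptor integrity.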